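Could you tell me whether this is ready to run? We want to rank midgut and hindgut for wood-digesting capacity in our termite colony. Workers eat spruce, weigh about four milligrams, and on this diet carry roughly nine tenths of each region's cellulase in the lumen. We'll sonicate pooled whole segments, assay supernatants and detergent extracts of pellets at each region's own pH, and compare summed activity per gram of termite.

The usual objection is that a single buffer favours one region, but you are matching the pH to each.

I also paused over using tissue plus contents to describe contents alone, since whatever adjoins a space then gets booked to it. Plating whole lymph nodes, for instance, overstates bacterial entry by including organisms stuck in the capsule. To upset a ranking, though, the neighbouring material must contribute unequal shares. That happens in a beetle whose midgut keeps most of its cellulase in the wall, probably away from the wood, while its hindgut does not.

Your regions have the same luminal share. Both totals will exceed the luminal values by about a ninth, leaving their ratio essentially unchanged. Go ahead with whole segments as planned.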